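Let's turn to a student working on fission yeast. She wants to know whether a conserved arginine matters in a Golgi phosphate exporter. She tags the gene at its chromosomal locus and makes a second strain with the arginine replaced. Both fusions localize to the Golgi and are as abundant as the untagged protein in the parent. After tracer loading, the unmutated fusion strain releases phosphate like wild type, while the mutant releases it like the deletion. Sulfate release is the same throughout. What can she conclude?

Before interpreting a high efflux value, ask how much transporter the cell is making. With a large excess, a working Golgi exporter can produce as much loss as a deletion, probably because a trace of it ends up in the plasma membrane. Had she used a powerful promoter on a multicopy plasmid, we could not tell an inactive mutant from an active, overabundant one by this measurement.

But look at her strains. The gene sits at its own locus, and the protein is present in the normal amount. There is no excess to spill over, and the unmutated fusion shows that the tag is tolerated.

So we read the result in the ordinary way. For each strain, she divides the counts released by the total counts in medium and cells, and compares independent cultures at matched times. The mutant matches the deletion despite being present in the right compartment, and the sulfate result argues against leaky cells. She should report that this substitution causes loss of function, and move on to asking what the arginine does.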